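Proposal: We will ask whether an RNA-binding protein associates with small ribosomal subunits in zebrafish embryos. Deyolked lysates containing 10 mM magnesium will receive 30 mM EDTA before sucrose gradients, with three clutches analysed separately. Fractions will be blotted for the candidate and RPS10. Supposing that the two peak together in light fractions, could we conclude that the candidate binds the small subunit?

Review: The inference assumes that the reference remains on its particle after a harsh preparation. Processing can remove susceptible components while leaving the main structure, so their distribution no longer describes the original sample. In rice leaves, for instance, fixing briefly and clearing for microscopy can wipe out a fluorescent reporter, possibly through inadequate fixation, so that expressing cells look empty.

Your reporter is RPS10, and your processing step deprives rRNA of the magnesium that keeps it folded. If RPS10 is released, it will overlap with almost any soluble protein. Unless you checked where the subunits were, that overlap would pass for binding.

You could not draw that conclusion. In human lysate, 30 mM EDTA appears to send essentially all RPS10 to the top, away from 18S rRNA, and displaces some RPLP0 too. I suspect the same in zebrafish, but it needs testing. Please add untreated gradients, keep every fraction, and locate subunits by intact 18S and 28S rRNA in each condition. Compare both proteins with that map. A candidate following 18S would support association, whereas one at the top after EDTA would leave the question open, since a true ribosomal protein can end up there.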